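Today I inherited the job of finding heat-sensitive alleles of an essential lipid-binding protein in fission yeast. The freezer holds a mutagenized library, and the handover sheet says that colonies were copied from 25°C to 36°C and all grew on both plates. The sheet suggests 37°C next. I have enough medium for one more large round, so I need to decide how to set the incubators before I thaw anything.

Going hotter assumes that defects only worsen with heat, but heat also triggers responses that may compensate. Budding yeast boi1 mutants can fail at 35°C yet grow at 37°C, possibly because extra PI(4,5)P2 supports their weakened lipid binding. I don't know whether fission yeast does anything similar, but checking is cheap. I'll replicate at 25°C, 32°C, 34°C and 36°C, measuring each shelf. I'll keep every colony that grows at 25°C and fails anywhere warmer, even if it recovers higher up. Serial dilutions beside the parent will then set each allele's working temperature.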